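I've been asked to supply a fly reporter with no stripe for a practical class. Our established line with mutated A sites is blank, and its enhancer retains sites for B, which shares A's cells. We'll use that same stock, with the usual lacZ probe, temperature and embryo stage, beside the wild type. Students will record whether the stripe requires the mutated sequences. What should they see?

This is a partial removal, and what stays behind can cause a failure that gets blamed on what went. A leftover greasy segment can spoil a receptor's display on yeast, probably through clumping. Similarly, these A sites might only be holding off repression by B. Calling A an activator, or B inert, would have to await a double mutant.

But the students aren't assigning roles. They're asking whether this otherwise intact enhancer needs those sequences, and it does whether their loss removes activation or releases repression. Both explanations predict the same slide. I'll stain the two stocks as usual, expect a stripe only in the wild type, and accept "required" as the answer.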